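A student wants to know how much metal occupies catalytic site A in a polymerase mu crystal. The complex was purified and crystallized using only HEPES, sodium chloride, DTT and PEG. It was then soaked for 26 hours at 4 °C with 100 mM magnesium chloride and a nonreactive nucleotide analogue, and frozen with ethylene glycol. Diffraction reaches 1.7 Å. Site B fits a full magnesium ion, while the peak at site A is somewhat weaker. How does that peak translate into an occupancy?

X-rays scatter from electrons, and a diffraction experiment averages over a vast number of unit cells. A metal peak therefore reflects each ion's electron count, weighted by the fraction of sites holding it at freezing. Magnesium and sodium ions carry 10 electrons and calcium carries 18, so the effective count is approximately

N = 10m + 10s + 18c,

where m, s and c are their respective occupancies and sum to at most one.

The last term matters for crystals grown in concentrated calcium. There, calcium can remain the majority ion at A after a day in magnesium, even with B fully exchanged, and a mixture should be tested first. The student's solutions never included calcium. Thus c = 0, and

N = 10(m + s).

A magnesium ion modeled at occupancy q supplies 10q electrons. Matching it to the density gives q = m + s, so ordinary magnesium refinement estimates the total metal occupancy directly. The standard procedure follows.

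1. Place magnesium at A and refine its occupancy independently of B.
2. Keep its B-factor near those of the coordinating atoms, because smearing a peak lowers its height much as reducing occupancy does. Start from both high and low occupancies to test convergence.
3. Inspect the residual density. Since m + s cannot exceed one, ten electrons or fewer should suffice, in keeping with the weak peak.
4. Use loosely restrained distances to identify the ion, since the equation cannot separate m from s. Bonds to oxygen near 2.1 Å favor magnesium, whereas 2.3-2.5 Å favors sodium.
5. If an anomalous map is available, expect little signal at A. Visible sulfur or phosphorus peaks show that the map is sensitive enough to interpret.

The student can report q as the light-ion occupancy. It remains approximate, because it is correlated with the B-factor and water may enter some vacant sites.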